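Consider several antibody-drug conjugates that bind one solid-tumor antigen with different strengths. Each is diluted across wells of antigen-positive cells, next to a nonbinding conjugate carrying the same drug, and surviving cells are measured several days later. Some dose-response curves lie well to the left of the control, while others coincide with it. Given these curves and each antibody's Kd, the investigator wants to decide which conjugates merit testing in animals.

Drug reaches each cell by two routes. Targeted delivery scales roughly with occupancy, C/(C + Kd), neglecting avidity. Untargeted delivery comes from pinocytosis and free drug, and by itself halves viability at the control's IC50, which we call B.

Selectivity is visible mainly below B, where occupancy cannot exceed B/(B + Kd). When Kd is thirty times B, this ceiling is about 3%. A functional conjugate can therefore reproduce the control curve and fail any selectivity cutoff.

Tumors add transport and elimination. Rapid dissociation can reduce both capture beside vessels and target-mediated clearance, so the ranking can reverse.

It follows that well-made conjugates should advance on internalization and specific binding, measured well above Kd. Compare them and the control in xenografts at equal molar doses and loading. Because responses saturate, reduce doses about threefold until differences emerge. Track blood levels for at least three weeks and regrowth for six to seven, then select for durable, tolerated control. Reversal has limited experimental support, so this comparison must decide each case.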